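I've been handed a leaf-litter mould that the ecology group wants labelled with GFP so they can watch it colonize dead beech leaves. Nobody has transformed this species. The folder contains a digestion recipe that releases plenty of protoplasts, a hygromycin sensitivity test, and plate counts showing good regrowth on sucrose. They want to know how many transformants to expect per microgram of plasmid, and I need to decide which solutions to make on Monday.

I'm tempted to put sucrose in everything, but those plates only measured regeneration. The sugar in the STC (sugar, Tris, calcium) and PEG solutions can decide whether transformation works at all, and the best regeneration sugar may nearly fail there. Borrowing sorbitol from a Fusarium recipe is also a guess. In Ilyonectria, mannitol can outyield both by tens of times. That evidence is thin and my mould may differ, so I'll screen.

I'll make STC with mannitol, sorbitol or sucrose at 200 g/L, plus 50 mM Tris-HCl (pH 8.0) and 50 mM CaCl₂. Mannitol will be near saturation, so I'll warm it and watch for crystals. Each buffer gets matching PEG4000 solutions at 20%, 40% and 60%, because a wrong PEG level could hide the right sugar. That makes 27 tubes in triplicate, with protoplast batch, DNA and plating medium held constant. I'll add 1.10 M sucrose tubes to match the other sugars' molarity.

I'll choose by transformant count, then confirm by PCR and fluorescence against wild type after six subcultures before quoting a yield.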